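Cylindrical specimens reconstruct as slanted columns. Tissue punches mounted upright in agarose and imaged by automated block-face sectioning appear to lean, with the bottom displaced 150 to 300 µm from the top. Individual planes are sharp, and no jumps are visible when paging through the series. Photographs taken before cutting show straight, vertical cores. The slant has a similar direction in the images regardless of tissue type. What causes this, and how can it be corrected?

The likeliest cause is shear from sideways drift, too small to see between neighbours but accumulating with depth. The blade may be nudging the block, or the stage may be misaligned. A tilted holder could look similar. Check voxel spacing, compare the slant with the cutting direction, then examine a side view.

- If the core's flat ends remain level while its sides lean, suspect shear. Since your photographs show vertical cores, fit centroid position against depth and translate each plane back by the fitted offset. Have the mounting and stage alignment checked.
- If the ends tilt too, staying square to the sides, rotate the volume rigidly and level the holder.

If the ends are too irregular to judge, image a test block containing a channel made perpendicular to its base.

Drift may vary between runs, so surround future specimens with spherical fluorescent agarose beads spanning several sections, ideally a few hundred per plane. A sphere's cross sections share one lateral centre, so match centres between planes, solve for all offsets together by least squares and subtract them. This avoids straightening away real specimen asymmetry.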